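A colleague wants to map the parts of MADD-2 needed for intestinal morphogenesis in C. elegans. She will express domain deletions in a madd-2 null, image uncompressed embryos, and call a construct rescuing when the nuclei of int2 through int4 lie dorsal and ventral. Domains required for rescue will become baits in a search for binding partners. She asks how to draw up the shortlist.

This map could label an essential domain dispensable and drop the best bait. Even without rescue, madd-2 rings can display dorsal and ventral nuclei despite defective rotation. The size of that discrepancy is unknown, so she cannot simply correct for it.

She should add a membrane marker and judge cell boundaries against the dorsal and ventral midlines in transverse confocal projections. Embryos should be stage-matched at 393–441 minutes, allowing for muscle activity from about 409, with one high-resolution stack each if she uses mCherry. All three rings should finish rotating in roughly four of five wild types and almost no nulls. Full-length MADD-2 provides the benchmark for rescue.

She also needs lower-intensity movies following left and right cells from before rotation. About a third of mutants turn int2 fully, usually counterclockwise from the front, whereas controls should consistently turn it clockwise. Direction therefore gets its own score.

Provided the deletion proteins are expressed, she should shortlist domains whose removal impairs either boundary-scored completion or clockwise turning.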